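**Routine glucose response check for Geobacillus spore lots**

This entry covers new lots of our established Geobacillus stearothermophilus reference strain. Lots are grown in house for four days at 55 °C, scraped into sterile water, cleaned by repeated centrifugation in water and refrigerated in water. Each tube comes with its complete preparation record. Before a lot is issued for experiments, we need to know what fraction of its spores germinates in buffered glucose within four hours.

The usual approach is to heat-activate the spores and then add sugar, and its flaw appears when a stock has been purified with ethanol. Such spores are already activated, and heating them brings germination down to about 5% or less. Our lots are cleaned only in water, so that problem does not arise. Use the standard heat activation.

1. Copy the lot number and preparation details onto the result sheet. Sporulation time and temperature affect the response, so they belong with the result.

2. Heat an aliquot at 100 °C for 30 minutes. This step is necessary because water washing by itself leaves the spores unresponsive to sugar.

3. Cool the aliquot on ice. This ends the heating promptly and keeps the exposure consistent between lots.

4. Divide it between buffer containing 100 mM glucose and buffer alone. The second tube reveals any change that occurs without the sugar.

5. Examine 100–150 spores from each tube immediately under phase contrast, recording dark and grey ones as germinated. This baseline keeps spores that had already changed from being credited to glucose.

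6. Keep both tubes at 55 °C for four hours and count again by the same rule. A fixed endpoint lets you compare this lot with earlier ones.

7. Record the germinated fraction p and its standard error, √[p(1−p)/n], where n is the number counted. Enter results under about 5% as below quantification, because they rest on very few spores.

8. If the response is poor, plate a sample on rich agar before describing the lot as dead. Viable spores can fail to germinate in a simple sugar buffer.

9. File the counts and issue lots that respond normally. An established strain prepared this way needs no additional treatment.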